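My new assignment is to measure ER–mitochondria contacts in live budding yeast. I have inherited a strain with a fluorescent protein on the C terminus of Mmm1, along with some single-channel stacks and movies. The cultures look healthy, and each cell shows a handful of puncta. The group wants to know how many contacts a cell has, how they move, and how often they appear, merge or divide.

Most people would start by detecting all the puncta and linking them into tracks. That assumes each is a contact, which I cannot assume with this fusion. Something like one cell in four will hold Mmm1 puncta that are separate from mitochondria and show no other ERMES component. Their cause is unknown. They might barely shift my mean, and the cells can grow perfectly well, but any particular track could be following the wrong object. I have no grounds for trusting a punctum just because it is bright or long-lived.

So the strain comes first. I want a C-terminal tag on chromosomal MDM12 or MDM34, together with a mitochondrial matrix label. I will cover whole cells in 0.2–0.3 µm steps and inspect separate planes, since projections can create false overlap. Touching is enough for a complex on the organelle's surface. Puncta carrying two subunits can tell me what distance to allow.

If I am stuck with Mmm1, each punctum must pass that mitochondrial check, ideally with a partner subunit as well. I will report the proportion thrown out and the proportion of cells involved. The inherited files remain measurements of Mmm1 foci only.

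In movies, association has to hold throughout. I expect movement with the mitochondria at around 0.4 µm per minute. An appearance needs one minute of persistence. Merging or dividing needs one minute before and one after, with the event visible in a single plane. Foci can outlast a quarter-hour recording, so I will treat those durations as lower bounds.

My rough benchmarks are five or six per cell in glucose and nine in ethanol–glycerol. A low count sends me to morphology, intensity and protein levels before I claim missing tethers.

These expectations rest on W303 alone, so I should measure stray frequency here, without assuming untagged Mmm1 behaves likewise. My write-up must also say that proximity proves neither bridging nor lipid transfer, and that other tethers are invisible to this assay.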